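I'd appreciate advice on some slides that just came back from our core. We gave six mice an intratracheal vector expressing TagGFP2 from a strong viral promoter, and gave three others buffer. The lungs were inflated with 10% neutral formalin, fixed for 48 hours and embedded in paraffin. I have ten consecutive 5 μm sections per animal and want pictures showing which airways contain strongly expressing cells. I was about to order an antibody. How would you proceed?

Look at the TagGFP2 itself first. Processing dims it, but a heavily loaded cell needs only part of its fluorescence left to be seen. Both TagGFP2 and mScarlet can stay visible in lungs prepared like yours. Finding out takes about an hour, compared with two days for immunostaining. Treat these timings as starting points.

1. Pick a treated slide and a buffer slide to handle together. Reserve the adjoining sections.
2. Lay them on a hot plate near 60°C only until the wax liquefies.
3. Remove residual wax in two changes of xylene, 3 minutes each.
4. Move them through 95% ethanol, 75% ethanol and distilled water, about 3 minutes each.
5. Coverslip with an aqueous DAPI antifade such as Vectashield. Leave out blocking, antibodies and especially heat retrieval, which may destroy what fluorescence is left.
6. Locate the airways by DAPI on a widefield microscope, then photograph promptly through FITC filters.
7. Expose so that the brightest cells fall just short of saturation, and keep those settings for the buffer lung.
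8. Trust signal that has the shape of cells and is plainly stronger than in control airways. Check the red channel, since anything bright in both is probably autofluorescence.

Do still get an antibody that recognizes TagGFP2. Support for direct viewing is qualitative and limited to two strongly driven reporters in lung, and other labs have had mixed results. Histone-tagged eGFP and zsGreen, for instance, can lose most or all of their signal in paraffin. Test your own workflow by staining the section next to a directly imaged one from a lung known to express the reporter. If the patterns agree, that supports your direct pictures. If many more cells stain, the direct view is undercounting.

Also stain a reserved section whenever the signal is weak or missing, or if you later need to count dim cells. A dark, unstained airway does not prove that delivery failed.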